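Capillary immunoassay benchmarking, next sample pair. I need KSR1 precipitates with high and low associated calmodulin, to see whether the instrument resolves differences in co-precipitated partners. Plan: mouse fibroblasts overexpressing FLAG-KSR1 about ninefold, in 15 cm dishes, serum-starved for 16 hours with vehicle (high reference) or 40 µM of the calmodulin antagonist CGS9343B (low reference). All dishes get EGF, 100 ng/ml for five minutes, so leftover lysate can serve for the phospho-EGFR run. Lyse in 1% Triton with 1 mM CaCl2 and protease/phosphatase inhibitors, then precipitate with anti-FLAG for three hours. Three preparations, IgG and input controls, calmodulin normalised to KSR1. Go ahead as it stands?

What I need from this pair is a difference I can trust before the instrument measures it. Otherwise two similar peaks could mean either poor resolution or similar samples. Ninefold overexpression does not trouble me much, since calmodulin is abundant and the extra bait should help detection. Sixteen hours of antagonist might alter KSR1 levels, but the inputs and normalisation cover that.

The EGF is less comfortable. It is there only for another assay, yet it changes KSR1 phosphorylation, location and partners within minutes. A calcium transient might favour calmodulin binding, while remodelling of the scaffold might release it and pull my high reference down. I cannot assume the direction, and treating every dish alike does not guarantee that the gap between them survives.

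Then there is what keeps the low reference low. CGS9343B is a reversible antagonist, and my lysis buffer contains none. Once the cells are opened, the drug is diluted and can partition into Triton micelles, while calmodulin meets 1 mM calcium and has three hours to find KSR1. Both precipitates could drift towards the same occupancy, set by the buffer. Some cellular difference might persist, but neither IgG controls nor three preparations would tell me whether a flat result came from the samples or the instrument.

Since I only need a dependable contrast, I can impose it in the tube through the calcium dependence of binding. Convergence in the present design is a risk rather than a certainty, but it is large enough that I will change the plan. I will lyse starved, unstimulated, drug-free cells without added calcium and split each preparation, giving one half 1 mM CaCl2 and the other 2 mM EGTA, maintained through precipitation and every wash. A separate EGF-treated dish can supply the phospho-EGFR run. I am fairly confident this will give clearly separated references with matched bait.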